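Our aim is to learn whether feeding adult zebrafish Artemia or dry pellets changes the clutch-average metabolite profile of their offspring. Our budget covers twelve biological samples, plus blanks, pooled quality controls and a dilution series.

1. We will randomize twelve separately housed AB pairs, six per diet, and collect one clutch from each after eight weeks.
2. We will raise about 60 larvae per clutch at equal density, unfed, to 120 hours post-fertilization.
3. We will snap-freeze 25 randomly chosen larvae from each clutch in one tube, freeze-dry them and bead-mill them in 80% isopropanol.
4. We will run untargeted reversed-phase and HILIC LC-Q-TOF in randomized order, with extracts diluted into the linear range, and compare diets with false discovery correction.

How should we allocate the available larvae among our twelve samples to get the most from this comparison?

Diet is assigned to the parents, so each pair supplies one independent observation, however many larvae it produces. Twelve tubes from twelve clutches give six replicates per diet. Splitting a clutch between tubes would mean dropping another family, while mixing clutches would obscure the variation against which the diet effect must be judged.

That leaves me wondering whether 25 larvae per tube is enough when about 60 are available. The sampling error of a pool falls with the square root of its size, so it is about a fifth of the standard deviation among siblings with 25 larvae and about an eighth with 60. Differences between clutches do not shrink at all. Even if the spread among siblings were twice that among clutches, using every larva would reduce the standard error of the diet comparison by only about four percent. Analytical noise would make the gain smaller still.

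Could the extra tissue reveal more metabolites? It might lift a few faint features above background, but I expect 25 larvae to provide ample material for a small extraction. Since the extracts will be diluted into the linear range, much of any increase would probably be diluted away, and loading more could worsen ion suppression. Aiming for 60 would also leave no allowance for deaths, whereas 25 should be achievable from every clutch.

I also considered whether the pools could misrepresent their clutches. Random selection guards against picking the largest or slowest larvae, and equal density removes crowding as a difference between diets. The larvae are unfed, so food in the gut cannot masquerade as a parental effect. Randomized injections and pooled quality controls address instrument drift.

Six pairs per diet may miss subtle changes after false discovery correction, but no rearrangement of siblings can add independent families. I am confident the allocation is sound, and I would go ahead as written, with one tube of 25 randomly chosen larvae from each of the twelve clutches.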